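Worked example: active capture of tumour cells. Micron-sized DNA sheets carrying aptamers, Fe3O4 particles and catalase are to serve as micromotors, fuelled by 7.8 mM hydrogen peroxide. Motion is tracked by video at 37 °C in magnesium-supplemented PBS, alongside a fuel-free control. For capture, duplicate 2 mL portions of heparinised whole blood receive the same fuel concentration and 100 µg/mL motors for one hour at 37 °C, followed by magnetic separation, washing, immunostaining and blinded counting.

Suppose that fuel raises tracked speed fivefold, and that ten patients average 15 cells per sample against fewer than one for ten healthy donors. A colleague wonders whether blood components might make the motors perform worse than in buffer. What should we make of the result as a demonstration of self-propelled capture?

The tracking control shows that peroxide drives motion in buffer, and the healthy donors show that the counts are associated with disease. Neither establishes that the motors moved during capture. Both would look just as good if the sheets acted as passive aptamer-coated magnetic particles, so the unobserved step is the hour in blood.

Fouling or enzyme inhibition could contribute. Plasma proteins will adsorb to the sheets, and blood is more viscous than PBS, so some slowing is likely. However, catalase works well in protein-rich fluids and its substrate is small, so a protein coat alone is unlikely to abolish activity.

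Fuel loss is far more serious. Each 2 mL portion contains about 16 µmol of peroxide and roughly ten billion red cells, all rich in catalase. Peroxide crosses their membranes readily, and whole blood should destroy nearly all of this dose within seconds. Propulsion would need fuel for a substantial part of the hour, whereas even a generous one-minute lifetime covers less than 2% of it. A fivefold speed increase for that minute would add only about 7% to the distance travelled. The reaction could also release roughly 0.2 mL of oxygen, whose bubbles might stir the sample and improve capture without any self-propulsion.

The result therefore supports aptamer-mediated magnetic enrichment of candidate tumour cells, but it does not demonstrate self-propelled capture. The motors were almost certainly unfuelled for nearly the whole incubation. Residual peroxide should be measured in blood over the first few minutes, and capture compared in split samples using fuelled motors, unfuelled motors and fuelled sheets lacking active catalase. Similar recovery in all three is the likeliest outcome. Demonstrating a benefit from propulsion would require removing red cells, washing away released catalase, and confirming that both fuel and motion persist in the actual capture medium.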